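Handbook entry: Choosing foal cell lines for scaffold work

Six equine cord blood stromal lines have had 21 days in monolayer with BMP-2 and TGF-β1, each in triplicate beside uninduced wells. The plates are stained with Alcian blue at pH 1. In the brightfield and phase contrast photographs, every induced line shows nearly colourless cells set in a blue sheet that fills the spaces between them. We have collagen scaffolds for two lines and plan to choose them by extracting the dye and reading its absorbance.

A hasty absorbance ranking would promote a poor line if its dye sat inside the cells, because an extract cannot tell stained cells from deposited matrix. Here the photographs show pale cells with blue between them in all six lines. The dye is in matrix, so extract as planned.

1. File the photographs with the plate map, since extraction removes the staining pattern for good.
2. Rinse all wells alike, so that leftover free dye does not add to the reading.
3. Extract each well in the same volume of 6 M guanidine hydrochloride for the same time, so that concentrations are comparable.
4. Read absorbance near 600 nm against an extractant blank, diluting any sample above the linear range so that strong wells are not underestimated.
5. Subtract each line's uninduced mean from its induced mean to remove baseline staining. Rank the differences, treating gaps within replicate scatter as ties.
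6. Seed the best two lines. Check safranin O and type II collagen at 28 days, along with type I collagen and mineralisation, because a monolayer is only a screen.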